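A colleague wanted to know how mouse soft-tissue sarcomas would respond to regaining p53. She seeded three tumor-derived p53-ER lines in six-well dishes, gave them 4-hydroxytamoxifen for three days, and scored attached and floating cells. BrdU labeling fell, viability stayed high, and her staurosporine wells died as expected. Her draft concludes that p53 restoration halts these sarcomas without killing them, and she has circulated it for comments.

The arrest is supported, but the absence of killing applies only to cells on plastic. That surface can mask p53-driven apoptosis in Kras-driven lung tumor cells, which both arrest and die in Matrigel and in mice. Staurosporine verifies the stain without showing that p53 could kill under these conditions. Whether sarcomas behave similarly is uncertain, particularly as laboratories disagree about the effect, so she should check directly.

I recommend repeating the work with 3D cultures as the main test and dishes as the comparison. She should embed each line in a 3:2 Matrigel and medium mixture, wait two days, and supply fresh 100 nM 4-hydroxytamoxifen or vehicle each day. Both formats need fusion-negative controls.

After 72 hours, she should image calcein AM and ethidium homodimer throughout the intact gel and divide dead cells by all cells counted. Duplicate gels should be stained for cleaved caspase-3. An increase over vehicle in both, beyond the cores of large colonies, would change her conclusion to arrest with apoptosis. TUNEL on treated sarcomas would then test whether the tumors agree.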